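A common test condition favours whatever works best near it. Two examples from today's reading make this clear.

The protease caspase-8 cuts the protein gasdermin E poorly in standard buffer, but much better in mild acid, for unknown reasons. A comparison of proteases at neutral pH therefore sells it short.

Likewise, a sensor built on a short DNA strand can fall silent at one temperature while still binding its target, probably because the strand's resting shape changes. Screening only there rejects a usable strand.

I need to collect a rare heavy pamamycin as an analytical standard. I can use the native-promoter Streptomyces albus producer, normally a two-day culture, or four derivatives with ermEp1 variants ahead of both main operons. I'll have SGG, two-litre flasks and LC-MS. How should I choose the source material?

My strains are unlike candidates too, and culture duration could skew the choice as pH and temperature do. Borrowing the parent's two days could make the richest source look poor.

What I couldn't get from analogy is that these supposedly constitutive promoters can delay production from about 12 to 24 h and stretch it over extra days. I'll sample triplicates every 12 h for at least 96 h, until they plateau, quantifying each congener separately. Reporters will give me timing and strength. Balance needs its own comparison, since two strong promoters can enrich a heavy congener while lowering the total. I'll pick the strain and hour that give most of my compound.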